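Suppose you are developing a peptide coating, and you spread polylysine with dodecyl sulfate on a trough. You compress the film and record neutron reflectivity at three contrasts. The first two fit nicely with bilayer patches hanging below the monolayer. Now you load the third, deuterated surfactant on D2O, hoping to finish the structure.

Remember that you made three different samples. Isotopic composition may alter assembly, and something like 40% coverage in two contrasts can be undetectable in another. We can't assume that happens with your peptide, so test it.

Simulate each contrast across a range of coverages, starting with the patches and their attached peptide removed. Then share the monolayer, its bound peptide and the layer thicknesses, while fitting patch surfactant and patch peptide fractions curve by curve, permitting zero. Prefer this to the fully shared model only when it fits clearly better, and read zero as "none resolved."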